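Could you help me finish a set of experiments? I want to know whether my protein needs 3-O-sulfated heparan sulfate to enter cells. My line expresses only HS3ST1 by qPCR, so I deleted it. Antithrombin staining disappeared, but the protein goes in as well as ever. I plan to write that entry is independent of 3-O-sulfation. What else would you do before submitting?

Change that sentence first. Write, "Entry does not require HS3ST1-dependent, antithrombin-binding heparan sulfate; other 3-O-sulfated structures remain untested." Antithrombin sees only some motifs, and products can be present when transcripts are undetectable. Cells that pass both checks may keep most of their 3-O-sulfation. How often this happens is poorly established, so check your own line.

1. Digest about four million cells per genotype with protease, add a carbon-13-labeled recovery standard, purify by anion exchange, and desalt.
2. Add labeled standards for several 3-O-sulfated motifs, digest with heparin lyases I and II, and add labeled disaccharide standards.
3. Derivatize with 2-aminoacridone and run LC-MS/MS. Include tetrasaccharides, where many 3-O-sulfated sites end up.
4. Multiply each native-to-standard peak area ratio by the amount of standard. Compare each species and their sum between genotypes, checking recovery and N-, 2-O- and 6-O-sulfation.

To pursue the wider question, see whether heparinase reduces entry. If it does, compete uptake with synthetic oligosaccharides differing only by a 3-O-sulfate, remembering that charge alone could explain a preference. Without mass spectrometry, you can still submit the narrower sentence.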